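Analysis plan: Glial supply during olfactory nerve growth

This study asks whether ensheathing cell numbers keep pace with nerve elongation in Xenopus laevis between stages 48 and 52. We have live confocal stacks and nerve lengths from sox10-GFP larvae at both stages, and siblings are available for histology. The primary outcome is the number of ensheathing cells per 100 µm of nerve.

A quick GFP count would suggest a nerve almost without glia, and any trend would describe the wrong population. Even after anti-GFP enhancement, this reporter shows just a few round, unidentified cells, mainly at the surface. We will therefore count by vimentin, expecting around 300 fusiform cells distributed throughout each nerve.

Siblings will receive nasal dextran electroporation about three days before a one-hour fixation. Horizontal 300 µm slices will spend two nights at 4°C in vimentin antibody (1:250) and receive a nuclear stain. We will reslice full-thickness stacks at anterior, middle and posterior levels to confirm that stained processes enclose axons.

Each nucleus within a bipolar, vimentin-positive cell will count as one putative ensheathing cell. We will exclude the bulb, where radial glia stain, and the flat outer sleeve, which may be fibroblasts. The outcome is 100 × count ÷ length in µm, compared between stages with animals as replicates.

Because findings differ among laboratories, a pilot will check both labels at each stage. We will tabulate "sox10-GFP-positive cells" separately.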